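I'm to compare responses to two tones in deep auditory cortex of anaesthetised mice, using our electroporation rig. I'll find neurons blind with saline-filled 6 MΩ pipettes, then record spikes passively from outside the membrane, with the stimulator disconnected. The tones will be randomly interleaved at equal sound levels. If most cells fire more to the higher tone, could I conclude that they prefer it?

Drifting anaesthesia is the obvious worry, but interleaving spreads it over both tones.

What gives me pause is putting an extracellular fluid against a neuron on this rig. During plasmid electroporation in mouse cortex, saline gives good contacts without labelling, so potassium gluconate is the default. The suggested, untested cause is that outside ions flood a permeabilised cell.

That requires an opened membrane, and I won't be opening any. With no pulse train, my saline stays outside intact neurons, in surroundings that are already rich in sodium.

I can therefore read a consistent difference as a preference among the sampled cells, at that sound level and under anaesthesia. I'll fill with saline as usual, stop at an 8–10% resistance rise, release the pressure and record.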